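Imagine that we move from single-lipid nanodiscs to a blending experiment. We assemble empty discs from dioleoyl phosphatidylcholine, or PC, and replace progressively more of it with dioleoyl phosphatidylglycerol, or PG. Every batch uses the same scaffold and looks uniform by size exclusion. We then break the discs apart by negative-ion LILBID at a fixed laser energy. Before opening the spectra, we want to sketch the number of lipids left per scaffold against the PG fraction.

Draw a roughly flat line. Many of you drew a rising one, because drying strengthens ionic and hydrogen bonds. Yet with dioleoyl tails, PG stays on no better than PC, and neither does phosphatidylserine. Blends are an extrapolation from pure lipids, so check the middle with replicates. To get endpoints that differ, use dimyristoyl chains. Now the PG end should fall to a little over half, while the PC end stays high. To lower both of those ends, choose a smaller scaffold. Always ask about tails and disc size first.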